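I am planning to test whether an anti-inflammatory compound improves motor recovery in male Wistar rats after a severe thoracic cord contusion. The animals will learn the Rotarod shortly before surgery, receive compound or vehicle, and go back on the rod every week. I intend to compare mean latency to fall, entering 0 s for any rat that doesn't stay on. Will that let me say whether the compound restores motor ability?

Not by itself, because my zeros could record two different events. After this injury, some rats that had mastered the rod no longer grasp it with their forepaws. That can be a third to a half of them, in either arm. On my sheet they would look identical to rats that try and fall immediately.

They might be unwilling, since the lesion is below the forelimb segments. They might also lack the trunk and hindlimb support, particularly as they get heavier. If a fraction p declines regardless of ability and treatment, each expected group mean is multiplied by (1 − p), so I could lose up to half of a real difference. But if these are my most impaired rats, zero is about right, and deleting them would exaggerate recovery.

So the plan needs five additions.

1. Before surgery, I will define an attempt as a forepaw grasp and write down the analysis rule and a fixed retry allowance, say two.
2. I will film every trial and have a colleague who is blind to treatment enter grasp or no grasp in a column separate from latency. A rat that grasps, tries and drops at once keeps its 0 s.
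3. I will tabulate non-attempts by group and week.
4. Since a missing grasp doesn't prove unwillingness, I will compare non-graspers with rats that stay on, using that week's open-field locomotor (BBB) score, weight, pain signs and cage-lid grip. A good retry, or a match on all four, makes refusal likely. Clustering at low BBB scores or high weights means that exclusion could bias the result.
5. I will analyze with and without the non-attempt zeros and say whether the conclusion changes.

If the check points to refusal, treating persistent non-attempts as missing is the first thing I will try. Otherwise, my claim about the compound will rest on the analysis that keeps the zeros.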